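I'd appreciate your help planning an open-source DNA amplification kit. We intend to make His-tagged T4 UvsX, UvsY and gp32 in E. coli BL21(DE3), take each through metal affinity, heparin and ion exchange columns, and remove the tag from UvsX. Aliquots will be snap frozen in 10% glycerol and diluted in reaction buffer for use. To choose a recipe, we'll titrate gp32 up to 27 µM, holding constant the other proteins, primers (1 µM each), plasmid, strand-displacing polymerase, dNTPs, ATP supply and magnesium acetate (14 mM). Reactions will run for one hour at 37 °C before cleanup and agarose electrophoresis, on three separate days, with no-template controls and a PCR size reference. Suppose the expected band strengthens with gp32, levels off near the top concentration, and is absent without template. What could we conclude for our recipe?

If this recipe later failed despite clean controls, what would I have missed? I would first suspect a co-purifying nuclease, which a no-template control cannot reveal. Extra gp32 might then help by shielding primers, or bring in enough nuclease to flatten the curve. But that requires substantial destruction of micromolar primers or accumulating product within an hour, after three different columns. A discrete band that strengthens and holds makes this unlikely.

Next I would look at what accompanies gp32 into the tube. If its stock supplied a tenth of the reaction volume, it would add only 1% glycerol, too little to plausibly explain the trend. The protein itself explains it well. Assuming primers of 30 to 35 bases and about seven bases per gp32, the primers alone can bind roughly 9 to 10 µM, and displaced strands need more.

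Finally, the plateau could reflect exhausted reagents at one hour, or the retained tag could shift how much gp32 is needed. Either would limit how far I generalise the optimum, but neither undermines a recipe chosen with the same proteins and incubation time.

I would conclude that these preparations support template-dependent amplification of the expected product, and that gp32 improves yield until near 27 µM under these conditions. I would choose the lowest concentration comfortably on the plateau on all three days. That is a sound working recipe, with speed and sensitivity on low-copy samples still to be established.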